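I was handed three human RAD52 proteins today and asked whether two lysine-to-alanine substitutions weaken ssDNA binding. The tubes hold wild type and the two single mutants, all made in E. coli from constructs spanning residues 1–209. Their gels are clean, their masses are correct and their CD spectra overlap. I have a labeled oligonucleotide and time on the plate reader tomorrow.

An anisotropy curve arises as protein binds the probe and slows its tumbling, so every binding species in the tube contributes. Could my tubes hold different mixtures?

That would worry me with full-length RAD52. It can contain open and closed rings that look alike by gel, intact mass and CD, with closed rings binding perhaps tenfold more weakly. Deletions within the C-terminal region can shift the balance toward closure. Labs do not all see this mixture, so I would check each preparation by cation exchange and electron microscopy, then compare matching forms.

But all three of my constructs end at residue 209. The isolated N-terminal domain gives only closed rings, so I am already comparing like with like and have nothing to separate.

I will run ordinary triplicate titrations in one buffer, keep the probe well below Kd if the signal allows, and fit each curve. If a mutant reproducibly needs more protein to reach half saturation, I will report that its lysine contributes to ssDNA binding by this domain.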